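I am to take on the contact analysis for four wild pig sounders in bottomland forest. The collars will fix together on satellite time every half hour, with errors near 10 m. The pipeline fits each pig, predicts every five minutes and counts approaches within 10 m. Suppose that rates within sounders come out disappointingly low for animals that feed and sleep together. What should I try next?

Clock drift would be most people's first thought, but collars keeping satellite time rule it out.

I am more interested in the fact that I need a small difference between two estimates, each made in ignorance of the other. A smoother is free to move an estimate away from its observation. When two estimates move differently, a real closeness can vanish although both fits look good.

Here the estimates are pig tracks, and my contact distance is no larger than the GPS error. Two sows recorded 7 m apart might be fitted 12 m apart. That is probably how interpolation comes to lower rates between group-mates while adding links between near strangers, who have almost nothing to lose. I could end up understating sounder cohesion. Predicting every minute is tempting, but neighbouring predictions are strongly correlated, so I might just measure the same false gap five times as often.

My next step, then, is to go back to the fixes. I will collapse predicted contacts into half-hour windows and set each pair's daily rate against its raw rate, without assuming that gains outweigh losses. I will tally pairs gained, lost, increased and decreased, within and between sounders, and look up the fitted separation at every raw contact. Then I will repeat at 5 and 15 m. A joint movement model might help, though it is untested for this. Wherever the fits erase contacts between sounder-mates, my report will carry both rates.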